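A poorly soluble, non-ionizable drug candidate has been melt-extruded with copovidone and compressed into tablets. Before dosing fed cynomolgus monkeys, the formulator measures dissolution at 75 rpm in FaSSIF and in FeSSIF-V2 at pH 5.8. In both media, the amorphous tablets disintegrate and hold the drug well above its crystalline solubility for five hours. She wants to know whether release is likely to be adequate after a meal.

Most formulators would first take the pH 5.8 curve as their guide to fed release, and here they would be right. That reading can fail with an enteric carrier such as HPMCAS-HF. The fed monkey intestine spans roughly pH 5–6, and at 5.0–5.5 that polymer barely dissolves, so trapped drug may crystallize and exposure may be lower and much later. These tablets, however, contain copovidone, a neutral polymer that dissolves throughout the range. Accept the standard result as evidence of adequate release, and proceed to the planned monkey study.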